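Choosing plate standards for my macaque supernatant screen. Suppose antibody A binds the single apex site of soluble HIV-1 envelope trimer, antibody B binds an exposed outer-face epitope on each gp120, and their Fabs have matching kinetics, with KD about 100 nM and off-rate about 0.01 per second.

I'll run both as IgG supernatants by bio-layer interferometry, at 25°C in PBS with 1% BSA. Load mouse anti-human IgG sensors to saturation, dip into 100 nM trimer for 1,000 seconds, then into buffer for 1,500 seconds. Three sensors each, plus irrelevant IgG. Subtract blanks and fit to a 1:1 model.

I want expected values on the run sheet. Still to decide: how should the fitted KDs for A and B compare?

Your sensor reports how much trimer remains at its surface, so the fitted off-rate describes the escape of whole trimers. A has one site per trimer, so each trimer is held by one Fab, even though the IgG has two arms. B has three sites, and a saturated sensor puts neighbouring antibodies within reach. When one contact opens, another holds the trimer while it reforms.

That effect should be large. A single contact has a half-life of about 70 seconds, whereas bridged trimers could largely survive your 1,500-second wash, with no advantage in intrinsic affinity. Blanks and irrelevant IgG won't remove this specific binding.

Rebinding on the dense surface may slow A's dissociation somewhat, and using one concentration limits precision, but both should matter much less than bridging.

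On the run sheet, put A at roughly 100 nM, with near-complete dissociation. Expect B to look much tighter, roughly ten- to a hundredfold or more, giving a low-nanomolar or lower apparent KD, possibly with an imperfect 1:1 fit or an off-rate too slow to measure. Set B's acceptance range from a pilot run. If you need matching values, immobilise the trimer and use Fabs in solution.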